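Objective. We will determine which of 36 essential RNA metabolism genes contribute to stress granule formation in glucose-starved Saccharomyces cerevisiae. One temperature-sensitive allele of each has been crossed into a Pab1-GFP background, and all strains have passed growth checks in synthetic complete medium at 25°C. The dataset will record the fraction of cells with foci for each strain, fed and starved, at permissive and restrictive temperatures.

Conditions and decision rule. Inactivation will last 10 minutes in prewarmed 37°C medium, because an hour can suppress granules regardless of genotype, creating false hits or masking real ones. Imaging will follow 10 minutes of warm starvation.

This timing is unproven in synthetic medium, so shifted wild type must first show nearly its unshifted starved-minus-fed response. Otherwise we will lessen the heating, leaving starvation unchanged because granules can fade later. Hits must lose substantially more response on shifting than wild type. Negatives will remain provisional and be repeated after an hour at 33°C.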